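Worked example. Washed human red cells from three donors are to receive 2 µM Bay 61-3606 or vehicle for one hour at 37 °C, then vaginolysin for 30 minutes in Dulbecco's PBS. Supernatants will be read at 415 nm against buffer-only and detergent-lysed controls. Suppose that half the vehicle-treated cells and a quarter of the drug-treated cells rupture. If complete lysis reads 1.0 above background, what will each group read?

Ruptured red cells release haemoglobin, which absorbs strongly at 415 nm, while intact cells are removed in the pellet. With equal cell numbers and volumes, and readings in the linear range, absorbance above background is proportional to the fraction lysed.

Could the inhibitor lower the reading for some reason unrelated to its target, Syk? If it stabilised membranes or hindered pore formation, fewer cells would rupture, and that is already included in the fractions we were given. It would affect our explanation of the protection, but leave the calculation unchanged.

To alter the reading itself, the drug would have to absorb appreciably or change the haemoglobin spectrum. At 2 µM, even a fairly strong absorber with an extinction coefficient of 10,000 per molar per centimetre would contribute only about 0.02 over a 1 cm path, and that would raise the reading. There is no reason to expect this small amount of a kinase inhibitor to bleach haemoglobin either.

We can therefore multiply each lysed fraction by the complete-lysis signal, giving 0.50 × 1.0 for vehicle and 0.25 × 1.0 for the drug. The vehicle group will read about 0.50 above background and the Bay 61-3606 group about 0.25, a 50% reduction in haemolysis.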